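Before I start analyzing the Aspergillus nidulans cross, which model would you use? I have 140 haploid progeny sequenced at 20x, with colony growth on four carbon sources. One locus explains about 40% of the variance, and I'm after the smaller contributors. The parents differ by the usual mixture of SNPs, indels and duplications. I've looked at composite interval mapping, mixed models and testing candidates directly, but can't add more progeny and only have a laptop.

I'd use a multiple-QTL model in R/qtl, with the major locus included as a covariate. It suits a single biparental cross, handles interactions and runs comfortably on a laptop.

1. Call genotypes as haploid and build the map from confident SNPs outside duplications. Drop clones and isolates with many mixed allele calls, which may be diploids or mixed cultures, and check for parental genotypes from selfed cleistothecia. Thin to a marker every 1 to 2 cM and code the cross as a backcross, which gives the right two genotype classes.

2. Analyze each carbon source separately, using replicate means adjusted for plate or batch. If glucose is one of them, also fit the others with glucose growth as a covariate to separate substrate use from general vigor. Check any segregating auxotrophies, color markers or veA alleles for growth effects.

3. Run scanone with Haley-Knott regression, then repeat with the major locus as an additive covariate and again as an interactive one, since some modifiers act in only one background. Set 5% genome-wide thresholds from 1,000 permutations, stratified by major locus genotype for the conditional scans.

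4. Combine the supported loci with fitqtl, adjust their positions with refineqtl and look for more with addqtl. Report 1.5-LOD intervals, then return to the full variant set, including indels and duplications, to find candidates within them.

If any duplications are tandem arrays, check that their copy numbers held through the cross. Arrays can change size while flanking SNPs stay the same, which may hide a dosage effect from the scan. Estimate copies in each isolate by dividing read depth across the repeat by that of single-copy flanks. If counts match the parent that supplied the region, the scan is adequate. Otherwise, regress growth on copy number within each major locus genotype.

With 140 progeny, you have a reasonable chance of finding loci explaining roughly 7 to 10% of total variance, but will miss most below 5%, and the effects you detect will tend to be overestimated.

A mixed model in R/qtl2, with leave-one-chromosome-out kinship, is better if the remaining variation looks highly polygenic. Composite interval mapping adds little here and is sensitive to cofactor choice. Direct candidate tests gain power only if you fix a short list before seeing the scans.

If your growth measurements are noisy, replate the same progeny in three independent, randomized batches. That is your cheapest way to gain power.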